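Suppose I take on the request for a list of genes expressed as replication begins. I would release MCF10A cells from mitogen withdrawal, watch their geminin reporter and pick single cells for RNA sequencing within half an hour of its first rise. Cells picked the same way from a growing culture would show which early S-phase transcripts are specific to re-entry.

Before picking anything, I must check onset against EdU in sister dishes. I will film both conditions, finish during S-phase entry with 10 μM EdU for 15 minutes, fix, stain and plot matched cells' median EdU by time since onset. In released MCF10A cells it becomes detectable roughly an hour after onset, while in growing cells the two about coincide. My gene list could thus confuse re-entry with a difference in replication activity. Unless both curves rise at onset, I will describe the samples as taken just after APC/C-Cdh1 inactivation and drop "early S phase."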